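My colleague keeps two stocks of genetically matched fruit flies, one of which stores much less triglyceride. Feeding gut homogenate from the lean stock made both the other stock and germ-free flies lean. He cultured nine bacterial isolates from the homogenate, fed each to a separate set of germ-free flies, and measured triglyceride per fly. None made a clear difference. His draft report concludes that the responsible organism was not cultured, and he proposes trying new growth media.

These negatives do not exclude the nine isolates. The homogenate carried a community, while each isolate arrived in an empty gut. A driver that needs a partner would fail there, and it might also fail in the other stock.

Before changing media, he should repeat the screen in the lean stock itself. He needs an antibiotic that abolishes leanness and depletes the candidates while leaving some residents, as checked by sequencing. Leanness must stay absent after withdrawal for the length of the assay. He can then stop the drug and feed one isolate per group, with partners potentially still present.

Untreated and antibiotic-only lean-stock flies, both given vehicle, provide the references. The fraction restored is (isolate − antibiotic-only) / (untreated − antibiotic-only). An unrelated commensal tests specificity. Any hit stands despite its earlier failure in germ-free flies.

This approach rests on limited mouse evidence, so he should pilot doses and check whether the pooled isolates restore leanness. Without durable suppression, he should test pools and leave-one-out mixtures in the other stock.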